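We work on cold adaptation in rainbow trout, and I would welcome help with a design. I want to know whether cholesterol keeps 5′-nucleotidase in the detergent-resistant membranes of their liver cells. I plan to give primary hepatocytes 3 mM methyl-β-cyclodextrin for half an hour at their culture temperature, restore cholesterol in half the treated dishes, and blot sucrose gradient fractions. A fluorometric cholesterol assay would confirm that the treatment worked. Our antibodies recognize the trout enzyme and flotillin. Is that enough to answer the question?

The addition that matters most is measuring phosphatidylcholine and sphingolipids. A mild dose can lower these and displace a protein while bulk cholesterol looks untouched. Cholesterol may still bring the protein back, perhaps by compensating for the missing lipids. Your assay could therefore dismiss an effective treatment, and your rescue could credit the wrong lipid. The evidence is limited and differs between laboratories, so you will have to see whether it applies to trout.

1. Split each of at least three independent cell preparations into vehicle, treated, add-back and time-matched recovery groups. Plate dishes for lipid analysis beside those for gradients, all at one temperature.
2. Wash and homogenize the cells for lipid analysis without detergent. Clear the nuclei and collect membranes at 100,000 × g for one hour.
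3. Measure protein and cholesterol. Blot total nucleotidase and flotillin so that you can tell movement from disappearance.
4. Extract with chloroform and methanol, then quantify phosphatidylcholine and sphingolipids in all four groups. Use mass spectrometry, or thin-layer chromatography with standards and linear-range densitometry.
5. Put each lipid on a per-milligram-protein basis and take 1 − treated/vehicle as its fractional loss. Note whether add-back overshoots control cholesterol or leaves the others depleted, since either suggests possible compensation.
6. Run the gradients whatever the cholesterol reading, without automatically increasing the dose. Bulk values can also conceal a plasma membrane loss. For both proteins, divide buoyant signal by the sum over all fractions.

If cholesterol is the only lipid lost, and add-back returns it and the enzyme to baseline, you have support for your hypothesis. If other classes fall, a rescued shift should be called cyclodextrin-sensitive and reversed by cholesterol loading. To establish cholesterol's role before linking it to cold adaptation, reduce its synthesis and look for the same displacement.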